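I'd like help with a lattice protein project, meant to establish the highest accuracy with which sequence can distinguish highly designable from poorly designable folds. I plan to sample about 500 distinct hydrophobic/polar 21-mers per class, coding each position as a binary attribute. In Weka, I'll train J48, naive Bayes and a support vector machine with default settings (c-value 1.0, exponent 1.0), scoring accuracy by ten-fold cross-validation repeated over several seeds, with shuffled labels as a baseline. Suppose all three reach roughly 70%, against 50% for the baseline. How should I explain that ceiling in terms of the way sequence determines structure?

Before explaining a ceiling, let's ask whether we have found one. These default classifiers work well on tables where individual attributes carry useful information by themselves. Do our sequences have that property?

We can write a fold's energy as a sum over contacts, each depending on whether two positions are both hydrophobic. The native fold must then beat every competitor. So the value of an H at one position depends on the rest of the chain, and each class pools several folds with different patterns. Single positions give us some signal, through composition and burial preferences, but much of the information should lie in combinations.

Now we look at the models. An exponent of 1.0 makes the SVM linear. Naive Bayes on binary attributes is also linear in its log odds, so their agreement is close to asking the same question twice. J48 can represent interactions, but it chooses splits greedily, one position at a time, and 900 training sequences run out after a few levels. All three could stall near 70% on perfectly separable classes. Changing C alone would probably move us little, because the boundary stays linear, and the shuffled baseline only shows that some signal exists.

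Could the classes truly overlap that much? If each sequence has a unique ground state, and we label it by that fold's designability, the label is a deterministic function of sequence. Exhaustive folding would score 100%, leaving no irreducible 30% error.

We therefore shouldn't explain 70% as a limit on how sequence determines structure. It is a lower bound, mostly reflecting what position-by-position effects capture. Next we should try polynomial kernels of degree two and three, an RBF kernel and boosted trees, tuned by nested cross-validation, with reversed sequences kept in the same partition. We should also plot accuracy against training size. Accuracy will probably rise, though only that test can say how far.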